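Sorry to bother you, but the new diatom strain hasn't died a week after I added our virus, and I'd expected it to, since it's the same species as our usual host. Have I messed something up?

Probably not. Diatom viruses are often strain specific, so it's quite normal for one to kill your usual host and leave another isolate of the same species untouched. These are the possibilities, likeliest first.

1. The new strain is resistant. That is a real host range result, and you would simply keep propagating the virus on the usual host.

2. The infection is slow or partial. Some diatom viruses take well over a week, and growing cultures may only crash once they reach stationary phase. Keep your current flask for another two weeks and look for pale or empty cells under the microscope.

3. The virus stock has lost activity or the dose was low. If this same stock recently killed the usual host, you can largely dismiss this. Otherwise, make a fresh lysate.

One side-by-side test should separate these. Set up both strains in exponential growth, in the same medium and light, with and without virus, in triplicate. Add fresh 0.2 µm filtered lysate at about 1 to 5% of the culture volume, and give the controls the same volume of medium. Follow chlorophyll fluorescence or cell counts every day or two for up to three weeks, mixing first because diatoms settle. The uninfected controls matter, as old cultures eventually fade by themselves.

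If only the usual host dies, your stock and technique are fine and the new strain is resistant under these conditions. If neither dies, go back to an older virus stock. If both die, the first attempt probably needed more time or more virus.

To find out whether the new strain makes virus without crashing, save filtered samples just after inoculation and at one and two weeks, then titre them by endpoint dilution on the usual host. A clear rise means it supports replication, while a flat or falling titre points to resistance.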